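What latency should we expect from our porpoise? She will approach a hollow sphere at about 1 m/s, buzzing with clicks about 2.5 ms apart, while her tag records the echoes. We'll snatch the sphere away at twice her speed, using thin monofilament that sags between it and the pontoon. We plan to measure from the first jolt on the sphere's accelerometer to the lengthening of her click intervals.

Most people would worry about picking exactly the right click, but at 2.5 ms apart, being a click or two out hardly matters. I'm more interested in the sag, because it lets the equipment start moving before the scene changes for the observer. Whenever a timer is tripped by that hidden preparation, the measured delay is the sum of two intervals, one mechanical and one biological.

Your mechanical interval is spent drawing the monofilament tight and turning the sphere until its tie point faces the pontoon. A sphere reflects much the same from every side, so she probably can't tell that this is happening. It can take about 100 ms, while porpoise click rates respond some 50–150 ms after the range reverses. If your rig behaves that way, expect to read 150–250 ms, and to credit her with about half her real quickness.

To get her own latency, start from the reversal as she receives it. Bandpass the tag audio at 100–250 kHz, take the Hilbert envelope, and display the stretch following each click as one column of an echogram, with range equal to sound speed times echo delay divided by two. Since the sphere will outrun her, its trace should form a V, and the apex is your time zero. Use the accelerometer record to quantify each snatch, and report that alongside the latency, because stronger pulls tend to bring large responses sooner.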